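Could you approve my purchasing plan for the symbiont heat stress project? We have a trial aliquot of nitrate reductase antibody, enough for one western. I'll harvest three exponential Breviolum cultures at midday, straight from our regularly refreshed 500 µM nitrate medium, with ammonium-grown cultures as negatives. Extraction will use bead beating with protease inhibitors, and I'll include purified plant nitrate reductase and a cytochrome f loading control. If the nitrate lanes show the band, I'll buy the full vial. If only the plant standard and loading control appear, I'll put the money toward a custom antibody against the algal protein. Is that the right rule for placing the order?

A band of the right size in nitrate cultures, absent with ammonium, would be good grounds to buy. The harder branch is the blank, which implicates the antibody only if the algal lanes contain enough nitrate reductase.

Bead beating with inhibitors makes failed lysis or wholesale degradation less likely, and midday harvest avoids a probable nighttime low. The plant standard shows that detection works, and cytochrome f shows that algal protein reached the membrane. Neither tells me that these cells were making much of the target.

So I am relying on steady growth in nitrate as the positive condition. Nitrate reductase is tightly regulated and turns over quickly, responding to internal nitrogen status as well as external nitrate. In plants and algae it often rises strongly after a switch to nitrate and falls as reduced nitrogen accumulates. Slow-growing Breviolum, continually supplied with 500 µM nitrate, might get by on a pool too small for an antibody raised against another species to detect. Growth implies some enzyme, but not a visible band, and three replicate cultures would share that weakness. I cannot say a blank is certain, but the risk seems substantial with only one western, and a custom antibody could meet the same problem.

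I would therefore approve the purchase on a positive result, but change the rule for a negative one. Before using the aliquot, I would deprive some cells of nitrogen, resupply modest nitrate in the light, and collect samples just before resupply and at several times over the following day. I would measure nitrate reductase activity in these and run the most active extracts beside the planned lanes. A specific band in any of them justifies the full vial. Only a blank in demonstrably active extract would persuade me to fund the custom antibody.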